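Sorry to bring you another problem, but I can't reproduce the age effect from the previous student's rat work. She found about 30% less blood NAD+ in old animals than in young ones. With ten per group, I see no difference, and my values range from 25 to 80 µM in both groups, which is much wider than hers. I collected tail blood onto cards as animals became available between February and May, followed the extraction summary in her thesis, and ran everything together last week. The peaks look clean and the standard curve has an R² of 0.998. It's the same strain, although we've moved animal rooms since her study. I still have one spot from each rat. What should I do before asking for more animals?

Check sample handling first, and save the remaining spots. My best bet is that variable NAD+ loss during drying or storage is hiding any age effect. Clean peaks and a good curve cannot reveal that.

Plot your values against collection date, marked by age group. Lower values in earlier samples suggest storage loss, and uneven timing between groups could cancel a real difference. Check injection order and internal standard areas too.

Next, get her bench protocol, since a thesis summary can omit essentials. Compare card type and any stabiliser, blood volume, drying time, storage and extraction. If you eluted in water as you went and froze the eluates, earlier samples could instead read high. NAD+ can rise in frozen eluates of human spots, probably through surviving enzymes, and rat blood may behave similarly. Adding two volumes of acetonitrile before freezing guards against this. Uneven spots and tail squeezing are my next suspects. Room changes come later, though check sex, ages, diet and sampling time.

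Then spot measured volumes from one fresh blood sample, ideally from a scheduled bleed. Compare her method with yours, using about five spots each, alongside immediately extracted liquid blood. Hold extra spots, and extracts if you stored those, under your storage conditions for a few weeks.

Keep your study spots at −80 °C with desiccant until replicates agree within about 15%, then extract and promptly analyse them in one randomised batch, normalising to haemoglobin if volumes varied. Re-extraction cannot recover degraded NAD+, so if card storage is responsible, ask about rebleeding the same rats over a day or two. With this much scatter, you have not yet contradicted her result.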